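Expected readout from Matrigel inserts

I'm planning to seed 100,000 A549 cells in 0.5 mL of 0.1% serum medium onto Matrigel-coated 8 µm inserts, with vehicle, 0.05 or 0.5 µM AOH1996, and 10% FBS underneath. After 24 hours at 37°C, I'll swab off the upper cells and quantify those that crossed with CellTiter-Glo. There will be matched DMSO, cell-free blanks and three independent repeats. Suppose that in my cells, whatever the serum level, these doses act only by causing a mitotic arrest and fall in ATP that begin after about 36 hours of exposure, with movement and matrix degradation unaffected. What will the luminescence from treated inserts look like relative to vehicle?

The signal depends on how many cells cross, how many are recovered and how much ATP each contains. Of the 100,000 seeded, some attach, degrade the Matrigel and pass through the pores towards the serum. Since movement and degradation are unaffected, the same fraction should cross in every group.

The main concern is that drug toxicity could reduce viable cell number or ATP per cell and masquerade as reduced invasion. For that to happen, the effect would have to begin before lysis. Here exposure starts at seeding and ends at 24 hours, roughly 12 hours before arrest and ATP loss begin, and low serum does not bring that onset forward. Any division before or after crossing is therefore also equal between groups. Only pretreatment or a delay of around half a day would close the gap.

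Cells can also be misplaced during recovery. Some may escape the swab and be counted, while others detach from the underside and are lost. Mitotic rounding could make such losses selective, but arrest has not yet started, so these errors should affect treated and vehicle inserts alike. The remaining cells are then lysed and their ATP converted to light, with cell-free blanks removing background.

Luminescence at both 0.05 and 0.5 µM AOH1996 should therefore be about the same as vehicle, approximately 100% after blank subtraction, with no dose-dependent decline beyond ordinary insert-to-insert scatter. The assay ends before the drug's only effects appear.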